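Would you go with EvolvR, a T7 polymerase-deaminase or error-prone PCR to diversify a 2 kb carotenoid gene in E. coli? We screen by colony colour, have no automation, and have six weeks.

I'd use error-prone PCR. It covers the whole 2 kb, gives a broader range of substitutions than a deaminase, and leaves each colony with a fixed genotype, which matters when scoring colour. Your limit is how many colonies you can inspect, so continuous mutagenesis gains you little.

Aim for two to four nucleotide changes per gene. With GeneMorph II, start with roughly 500 ng of target sequence and 20 to 25 cycles, then sequence ten clones to check the rate. Clone into an unmutated backbone and transform cells carrying the rest of the pathway.

Screen 10,000 to 20,000 colonies per round at about 1,000 per 15 cm plate, alongside the parent. Grow at 30°C and allow another day or two at room temperature for colour to develop. If you want more pigment, tune expression so that the parent is pale, since improvements are hard to see against a saturated colour.

Allow one week for setup, three for two rounds, and two for recloning hits and confirming them by acetone extraction and absorbance, or HPLC if the product changes.

A T7 polymerase-deaminase becomes attractive if you can couple production to growth and accept mostly transitions. EvolvR suits short, defined regions and would need many guides here. If your first round reveals hotspots, saturate those codons in the second.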